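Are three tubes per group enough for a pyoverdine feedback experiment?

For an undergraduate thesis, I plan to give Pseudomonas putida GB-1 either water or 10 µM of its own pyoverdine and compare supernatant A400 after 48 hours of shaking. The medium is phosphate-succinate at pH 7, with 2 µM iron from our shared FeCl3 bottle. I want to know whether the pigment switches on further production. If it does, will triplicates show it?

Triplicates are fine, but no number of tubes will show it against that control. With 2 µM FeCl3 in this medium, GB-1 switches production on anyway. Your water group will finish with more pigment than your treated group, and you will appear to have found only repression.

Use ferrous sulfate. Although Fe(II) oxidizes in air, cultures started on fresh 2 µM FeSO4 make next to no pyoverdine over 48 hours. The 10 µM group ends up in the same place on either salt, but now it stands above its control.

Use acid-soaked, thoroughly rinsed glassware. Add pyoverdine at 0, 1 and 10 µM, then the iron, from FeSO4·7H2O that you have just dissolved and filtered at 0.2 µm. Carry a FeCl3 set alongside for contrast. At harvest, centrifuge at 13,000 g for 5 minutes and calculate new pyoverdine in µM as A400/0.019 minus the dose, for a 1 cm path.

Even 1 µM yields tens of micromolar, so make 1 µM versus water, both on fresh FeSO4, the central comparison of your thesis.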